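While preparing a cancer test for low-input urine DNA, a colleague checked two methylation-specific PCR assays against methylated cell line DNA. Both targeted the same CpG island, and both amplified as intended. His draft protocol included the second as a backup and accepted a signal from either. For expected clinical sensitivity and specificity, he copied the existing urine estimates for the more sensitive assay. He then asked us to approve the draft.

The usual approach treats two assays on one island as the same measurement, which overlooks that they sample different molecules. Plentiful cell line DNA supplies templates for both. Urine offers few tumor copies, broken between regions and split into distinct strand templates by conversion. Each assay can therefore catch many patients the other misses, even with nested PCR or collection after a rectal exam. His sensitivity is probably too low and his specificity too high.

First, he should calculate what independent assays would find. If they detect a and b of N cases, that is U = a + b − ab/N. This change of starting point matters most.

Second, he should allow modestly for their shared dependence on tumor shedding. Taking the larger count as M, the forecast is M + k(U − M), with k initially about 0.7. Two assays that each found half the cases would together be expected to find about two thirds.

Third, he should repeat this for controls. Two similar, low false positive rates combine to roughly 1.7 times either one.

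Fourth, he should confirm that the amplicons are short, occupy different parts of the island and, if practical, use opposite strands. Both must run on every sample. Either makes the island positive, and only the stronger signal enters the panel score.

Fifth, he should pilot real specimens, obtain the combined count C and calculate k = (C − M)/(U − M), bootstrapping patients for an interval. The second assay stays if the extra cases warrant the extra false positives, after which the panel threshold needs checking against the specificity goal.

That pilot matters because 0.7 has a narrow evidence base and pairs differ greatly. Overlap should be higher with abundant tumor DNA, or when one assay already catches nearly all methylated tumors. Sampling is also unproven as the cause. If rerunning one assay on a fresh aliquot adds as many cases, that would favor it over patchy methylation or strand effects.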